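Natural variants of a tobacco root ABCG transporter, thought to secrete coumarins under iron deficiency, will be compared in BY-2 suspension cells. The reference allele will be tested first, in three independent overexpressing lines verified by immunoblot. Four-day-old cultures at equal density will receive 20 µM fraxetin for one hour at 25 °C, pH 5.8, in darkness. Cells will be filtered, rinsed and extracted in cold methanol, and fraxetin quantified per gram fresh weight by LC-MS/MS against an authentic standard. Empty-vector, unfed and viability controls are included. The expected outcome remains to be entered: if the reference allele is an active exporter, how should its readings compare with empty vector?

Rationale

An exporter at the plasma membrane should lower the cytosolic concentration of its substrate, which suggests less fraxetin in overexpressing cells. That forecast holds only if fraxetin enters the cells and remains in the form being measured.

Entry is unlikely to be limiting, because at pH 5.8 fraxetin is largely neutral and should cross membranes passively. Its catechol group can oxidise or bind iron in the medium, but mild acidity, darkness and a short exposure restrain the losses, which should also be similar across lines. Endogenous coumarins are accounted for by the unfed controls and by the selectivity of the mass spectrometry.

Metabolism is harder to set aside. Tobacco cells have active glucosyltransferases that accept hydroxycoumarins, as in their conversion of scopoletin to scopolin, and they store the products in the vacuole. Much of the fraxetin entering over an hour is therefore likely to become fraxin or a related glucoside. Cold methanol preserves these conjugates, and an assay tuned to the parent compound will not count them. Free fraxetin would then be a small, rapidly turning over remainder, sensitive to rinsing and to slight hydrolysis during handling. An active pump would compete with glucosylation and reduce the amount trapped, yet the free readings could be low and indistinguishable in every line. Neither immunoblots nor viability controls would expose that false negative. Moreover, if dense cultures drain the medium within the hour, even the trapped totals could converge, since exported molecules simply re-enter.

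The entry should predict lower accumulation of total fraxetin, free plus conjugated, in all three reference lines than in empty vector, while free fraxetin alone may show little or no difference. Two precautions follow: part of each extract should be measured after β-glucosidase treatment, and an additional sample should be taken at about ten minutes, before the supply is likely to be exhausted. Substantial conjugation is very probable, although its extent in these cultures is uncertain, so unchanged free fraxetin should not classify the allele as inactive.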